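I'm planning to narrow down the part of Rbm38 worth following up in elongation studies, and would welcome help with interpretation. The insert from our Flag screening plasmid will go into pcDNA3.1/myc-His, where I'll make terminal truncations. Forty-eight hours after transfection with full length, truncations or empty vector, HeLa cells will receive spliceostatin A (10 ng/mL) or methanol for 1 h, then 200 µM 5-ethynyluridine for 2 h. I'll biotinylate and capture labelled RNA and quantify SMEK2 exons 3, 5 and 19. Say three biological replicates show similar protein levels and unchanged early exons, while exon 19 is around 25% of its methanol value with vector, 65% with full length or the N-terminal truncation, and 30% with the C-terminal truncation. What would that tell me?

I'll start with what the ratios measure. Labelling after spliceostatin A enriches for RNA made while splicing is inhibited, so unchanged early exons with exon 19 at 25% suggest that transcription starts normally but often fails to reach the far end. Full-length Rbm38 recovers 40 of the 75 lost percentage points, as does the N-terminal truncation. The C-terminal truncation recovers only five, despite similar protein levels.

Could Rbm38 be stabilising RNA instead? It does regulate transcript stability, and two hours of labelling leaves time for decay. But general stabilisation should also affect exons 3 and 5, and a drug-independent effect would largely cancel against each construct's methanol control. I would need a 2.6-fold gain from protecting distal RNA specifically under splicing inhibition. That is possible, but more polymerases reaching exon 19 is the simpler reading.

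I also wonder whether removing the C terminus merely misfolds or misplaces the protein. The RNA recognition motif lies in the N-terminal half and should fold independently, so misfolding seems unlikely if the cut stays clear of it. A protein this small should also diffuse into the nucleus, although its retention could change. Anti-myc staining would reveal a large shift, which would help explain why the region is needed.

I would conclude that the deleted C-terminal region is required for nearly all of Rbm38's partial rescue of distal SMEK2 transcription, while the deleted N-terminal stretch is dispensable under these overexpression conditions. That doesn't show that the C terminus is sufficient, or that a retained RNA recognition motif is unimportant. I would follow up the C-terminal region with smaller deletions, keeping that motif intact.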